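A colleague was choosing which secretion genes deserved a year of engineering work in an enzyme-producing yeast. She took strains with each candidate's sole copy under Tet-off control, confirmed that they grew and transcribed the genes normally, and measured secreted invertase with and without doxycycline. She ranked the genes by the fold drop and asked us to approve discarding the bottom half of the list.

Ranking by the drop on doxycycline assumes that every strain starts with normal secretion, which her growth and RNA checks cannot show. An important gene could rank last because its promoter swap had already done most of the damage.

Before discarding anything, she should assay the wild-type parent beside each strain and its native-promoter add-back, with and without drug. Where untreated secretion is low and the add-back rescues it, that loss counts toward the gene's effect. She should then rank by repressed secretion relative to equally treated wild type, flagging any defective strain that fails rescue.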